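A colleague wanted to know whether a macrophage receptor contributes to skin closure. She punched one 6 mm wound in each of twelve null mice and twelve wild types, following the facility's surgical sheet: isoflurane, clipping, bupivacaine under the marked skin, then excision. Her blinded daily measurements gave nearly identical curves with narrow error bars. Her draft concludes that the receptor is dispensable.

The bupivacaine under the marked skin is what limits this conclusion. Its effect on healing can outlast the numbness by days, and it can slow wild types enough to remove their advantage. Giving it to everyone therefore does not guarantee that it cancels. Narrow error bars cannot remove that bias, and wounds may still finish closing on schedule.

The draft should read, "No difference was detected under local bupivacaine, which may mask one, so the receptor's contribution remains unresolved."

Reports on this drug disagree, so she needs to test it in her own hands. She should randomise each genotype to saline or bupivacaine in the same sessions, giving all four groups alternative pain relief agreed with the veterinarian. For each mouse, she should divide daily areas by the starting area and sum the averages of consecutive days through day 5. She can then estimate the null-minus-wild-type difference under saline, subtract that under bupivacaine, and attach a confidence interval. If the drug slows wild types and narrows the gap, that points to masking.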